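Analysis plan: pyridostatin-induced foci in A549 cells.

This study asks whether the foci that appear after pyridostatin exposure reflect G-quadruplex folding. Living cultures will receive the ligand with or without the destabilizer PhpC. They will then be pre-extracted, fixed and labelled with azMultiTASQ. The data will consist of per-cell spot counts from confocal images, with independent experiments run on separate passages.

The primary outcome will be the rise caused by pyridostatin over a PhpC-only baseline, relative to its rise over vehicle. Although PhpC is a destabilizer, it can increase counts in this preparation, by roughly half in nuclei and severalfold in cytoplasm. A direct contrast between combined treatment and pyridostatin could therefore miss suppression.

1. Every experiment will include vehicle (V), pyridostatin (L), PhpC alone (P) and PhpC followed by pyridostatin (PL).
2. A titration starting at 2 µM will identify the lowest subtoxic pyridostatin dose that reliably adds foci. PhpC, a weak binder, will be given at 20 µM one hour beforehand, and incubation will continue for four hours after ligand addition.
3. Fixed cells will receive 20 µM probe for one hour before the dye is clicked on.
4. Nuclear and cytoplasmic foci will be counted separately, with nucleoli excluded and thresholds held constant within experiments. Faint cells will be outlined by hand.
5. Each experiment's mean counts will yield L/V, PL/P and R = (PL/P)/(L/V). We will test log R against zero across experiments. Suppression will require L/V clearly above one and R below one. A nonsignificant difference between PL and P will not suffice.
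6. Since an elevated baseline lowers ratios automatically, we will also require PL − P to be smaller than L − V, and will inspect images for merging foci that cap the count.
7. P/V will be reported separately. The rise is unexplained, the evidence for it and for suppression is sparse and noisy, and other staining protocols can show a fall.
8. For confirmation, we will repeat all four conditions with the DNA damage marker γH2AX, which PhpC alone is not expected to shift. This may require about 10 µM pyridostatin.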